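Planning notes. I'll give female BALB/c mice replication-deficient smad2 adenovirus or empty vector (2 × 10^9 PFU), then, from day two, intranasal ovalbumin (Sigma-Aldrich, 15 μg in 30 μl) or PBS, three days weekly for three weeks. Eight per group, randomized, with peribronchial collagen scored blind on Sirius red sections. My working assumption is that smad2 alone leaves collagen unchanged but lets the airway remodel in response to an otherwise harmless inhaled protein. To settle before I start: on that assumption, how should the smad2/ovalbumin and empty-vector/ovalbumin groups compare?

Let's draw four boxes and ask what else each treatment brings with it. Ovalbumin inhaled without adjuvant generally produces tolerance or little response, and the PBS groups share the repeated handling, any anaesthesia and the fluid in the lungs. That leaves the vector and the purity of the protein.

Adenovirus provokes innate inflammation even without replicating, and we start ovalbumin while that is still under way. Could it act as an adjuvant and cause remodeling in both groups? It might prime some response, but to hide the smad2 effect it would have to drive collagen close to its ceiling. That is unlikely with one vector dose and three weeks of modest antigen exposure. The empty vector matches this stimulus, and comparing its ovalbumin and PBS groups will reveal any background rise.

Then we have endotoxin, which ordinary commercial ovalbumin often carries. As a rough estimate, 15 μg would deliver nanogram amounts or less, depending on the lot, whereas endotoxin-driven lung injury and remodeling usually involve micrograms. Traces could help sensitization, but they are unlikely to be the main fibrotic stimulus. Both ovalbumin groups also receive the same amount, so contamination alone cannot separate them without smad2 changing the response. We should use one lot throughout, and would need low-endotoxin ovalbumin only to make the narrower claim that pure protein suffices.

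So, on your assumption, we expect more peribronchial collagen in smad2/ovalbumin mice than in empty-vector/ovalbumin mice. The latter should stay close to the two PBS groups, which should resemble each other. The supporting result is a vector-by-ovalbumin interaction, with ovalbumin raising collagen appreciably only when smad2 is overexpressed, and your four groups test that directly.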